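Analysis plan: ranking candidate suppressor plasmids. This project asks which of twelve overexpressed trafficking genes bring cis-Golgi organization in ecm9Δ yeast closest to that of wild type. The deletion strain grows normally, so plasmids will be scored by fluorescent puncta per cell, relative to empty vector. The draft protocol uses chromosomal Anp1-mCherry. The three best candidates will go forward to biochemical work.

Ranking by Anp1 puncta could mistake better enzyme retention for more cisternae, because ecm9Δ depletes Golgi mannosyltransferases. The tagged strain may also be unobtainable. We will therefore avoid Anp1, Mnn9 and their substrate supplier Vrg4, and use Yol107w-3×EGFP, which this mutant tolerates. Since its cis specificity remains uncertain, we will first compare it with Anp1 in wild type and Sec7 in both backgrounds. For each plasmid, total and punctate fluorescence will be examined before counts are ranked, with restored ECM9 defining full rescue.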